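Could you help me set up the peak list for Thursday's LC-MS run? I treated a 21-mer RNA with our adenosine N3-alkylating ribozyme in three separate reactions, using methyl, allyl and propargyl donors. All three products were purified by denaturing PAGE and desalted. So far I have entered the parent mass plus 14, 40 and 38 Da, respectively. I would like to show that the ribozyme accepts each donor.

N3-alkyladenosine in RNA can change mass during workup, because water opens its six-membered ring and the resulting formamide then deformylates. For an alkyl increment Δ, enter Δ, Δ + 18.01 and Δ − 9.98 Da.

This matters most for propargyl, where your list would probably miss the product entirely. It reads +38.02 Da when crude, but passes through +56.03 to +28.03 Da during gel purification, apparently almost completely. The others convert only partly, so search +14.02, +32.03 and +4.03 Da for methyl, and +40.03, +58.04 and +30.05 Da for allyl.

Run fresh crude aliquots and unmodified RNA alongside, looking for the propargyl product's 10 Da drop. Then confirm its alkyne by copper-catalysed click with biotin azide and a gel shift, as the aminoimidazole remains reactive.

If you need a nucleoside digest, extract positive ions at m/z 296.13, 324.13 and 306.12, since the propargyl product is easily missed at 260 nm. The conversion rate is unknown, so keep all three forms listed whenever you change the cleanup.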